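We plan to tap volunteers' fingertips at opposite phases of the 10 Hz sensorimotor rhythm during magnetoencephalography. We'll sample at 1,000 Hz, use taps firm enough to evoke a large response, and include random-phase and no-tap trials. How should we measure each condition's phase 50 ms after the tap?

You want phase at a moment closely followed by a big deflection. Any estimator that looks both ways in time can import that deflection, making conditions that share it look alike.

With loud sounds and EEG alpha, zero-phase filtering can put conditions that start opposite only about 40° apart 60 ms later, versus 170° estimated causally, probably through such leakage. I suspect your taps could do likewise, making good targeting look bad even with correct onset phases.

Use the endpoint-corrected Hilbert transform on raw windows ending at the moment of interest, with a causal 7.5–12.5 Hz band-pass. Judge targeting at onset, and report the 50 ms estimate as mostly showing where the earlier rhythm was heading. To test my suspicion, add the average random-phase response to no-tap trials at both target phases and run both methods. If only the zero-phase estimates converge, filtering suffices to produce the collapse.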